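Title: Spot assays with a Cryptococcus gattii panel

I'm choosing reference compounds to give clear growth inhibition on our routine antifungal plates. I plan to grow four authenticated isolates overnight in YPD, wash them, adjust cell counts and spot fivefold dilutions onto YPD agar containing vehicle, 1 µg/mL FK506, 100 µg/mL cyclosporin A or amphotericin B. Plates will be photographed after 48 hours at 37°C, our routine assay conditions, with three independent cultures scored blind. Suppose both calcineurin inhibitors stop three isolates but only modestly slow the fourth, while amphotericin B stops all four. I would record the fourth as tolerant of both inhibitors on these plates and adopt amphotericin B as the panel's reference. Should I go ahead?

The main thing to weigh is what these cells need calcineurin for once they land on the agar. In Cryptococcus, it supports growth under stress, particularly near body temperature, so FK506 and cyclosporin A inhibit growth much more strongly at 37°C than in cooler conditions. An isolate with slightly more thermal headroom could keep growing at 37°C yet stop a degree or two higher. That would undermine a claim of intrinsic resistance or calcineurin independence. You are only recording tolerance on these plates, at the temperature you routinely use, so it does not undermine yours.

The transfer could also matter. Washed overnight cells spend some time resuming growth while the plates warm, and a cool start might allow a little division before the drugs take effect. That is unlikely to explain sustained growth across a dilution series at 48 hours. Complete inhibition of the other three isolates also indicates that the conditions were restrictive and that both compounds were active.

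Inoculum differences are another possibility, because dense spots can look like growth and rare resistant mutants can produce scattered colonies. Adjusted counts, fivefold dilutions and the vehicle plate let you distinguish those patterns from general modest slowing. The inhibitors also act through different binding proteins, FKBP12 and cyclophilin A, so losing one would not explain tolerance of both. Reduced drug accumulation remains possible, but your description does not depend on the mechanism.

Finally, amphotericin B can lose potency in storage and behave differently in rich medium. That matters when estimating clinical susceptibility, but inhibition of all four isolates alongside growing vehicle controls would directly show that it works for your purpose.

I would go ahead as planned. Given that result, I am confident that recording the fourth isolate as tolerant on these plates and adopting amphotericin B as the reference carries little risk of misleading you.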